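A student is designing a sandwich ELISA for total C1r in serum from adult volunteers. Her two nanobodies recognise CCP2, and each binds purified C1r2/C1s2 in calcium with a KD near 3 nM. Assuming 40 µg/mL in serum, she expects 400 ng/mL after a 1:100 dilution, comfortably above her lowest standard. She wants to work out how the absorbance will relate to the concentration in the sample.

Absorbance follows accessible C1r, which equals f × total C1r / 100, where f is the fraction both nanobodies can reach. Serum C1r resides in C1, whose assembly probably buries CCP2, so f may approach zero. A KD measured without C1q cannot supply f, and calculated dissociation on dilution is unreliable. Because C1 needs calcium, chelation should raise f. Therefore, dilute serum and standards in buffer with 5 mM EDTA and no added calcium. Whether f reaches one is unproven, so check that extra EDTA adds nothing and corrected dilutions agree.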